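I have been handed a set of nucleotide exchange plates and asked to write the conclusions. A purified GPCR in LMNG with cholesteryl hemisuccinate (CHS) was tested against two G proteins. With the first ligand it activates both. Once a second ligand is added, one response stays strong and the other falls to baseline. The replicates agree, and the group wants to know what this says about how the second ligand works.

A receptor in detergent can lose one G protein response under one ligand condition while everything else looks healthy, even with CHS present. So I cannot yet say that the second ligand selects a conformation that excludes a partner. My replicates and the surviving responses cannot settle it, because they all come from the same micelles.

What I need most is the same comparison in lipid. I will move some of this preparation into 12% DMPC:CHAPSO bicelles (2.8:1) and test both G proteins with no ligand, each ligand alone and the pair, at saturating concentrations. Dunnett's test will compare each response with the ligand-free baseline in its own environment. Then I will try those conditions in cells, including the pair.

If the response returns in lipid, I will write that its loss depends on the environment. If it stays absent in lipid and cells, ligand-directed selectivity is supported. Evidence for such rescue is narrow, so either outcome is possible. Today's draft can only say that the response was lost in LMNG/CHS, possibly for lack of a bilayer, and needs testing in lipid.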